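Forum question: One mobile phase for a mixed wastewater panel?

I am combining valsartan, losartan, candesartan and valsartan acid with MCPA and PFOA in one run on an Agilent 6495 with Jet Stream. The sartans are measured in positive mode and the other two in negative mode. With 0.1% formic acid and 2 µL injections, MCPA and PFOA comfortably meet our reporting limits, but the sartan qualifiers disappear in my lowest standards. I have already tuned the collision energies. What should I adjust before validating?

Best answer: Replace the formic acid with 1 mM ammonium fluoride. On your source, that can raise the [M+H]+ response of most sartans about tenfold. Formic acid is the obvious choice for positive ions, and fluoride is known mainly as a negative-mode enhancer, so this gain is easy to miss. Your MCPA and PFOA will probably move by only tens of percent.

1. Prepare a mixed standard at 5–10 ng/mL. It must remain in the linear range after a tenfold or greater increase, or saturation will make the benefit look small.
2. Run replicate 2 µL injections with each additive, acquiring both polarities. Flush well at the changeover, and open the retention windows because the pH change will move peaks.
3. Calculate gain = mean area with fluoride / mean area with formic acid for every compound. Some sartans may fall short of tenfold.
4. Let the compounds with large gains decide the additive. Here that should mean fluoride throughout, with sartans in positive mode and the other acids in negative mode in the same run.
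5. Dilute the standard until the weaker transition has a signal-to-noise ratio of 10. This tells you whether the larger peaks actually improve detectability. A few tenths of a ng/mL is a reasonable goal for sartans.
6. Check real extracts using matrix effect (%) = 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%.
7. If cleanup is needed, load at neutral pH onto a mixed-mode weak anion exchanger, wash off neutrals and bases with methanol, and elute with ammoniated methanol. Keep labeled surrogates, since valsartan acid can still lose about a third of its response in raw wastewater.

The evidence for the tenfold figure is narrow and the mechanism is untested, so base your validation on the ratios you measure yourself.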